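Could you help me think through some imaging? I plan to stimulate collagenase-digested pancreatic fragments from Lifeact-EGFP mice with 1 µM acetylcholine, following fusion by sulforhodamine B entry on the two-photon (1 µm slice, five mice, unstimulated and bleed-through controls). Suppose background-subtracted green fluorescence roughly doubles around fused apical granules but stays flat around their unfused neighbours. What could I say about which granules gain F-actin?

I'd start with what the comparison offers: fused and unfused granules share a cell, a stimulus and a pool of probe, and dye entry tells me independently which is which. A general rise in apical actin should brighten both.

My first question is whether Lifeact faithfully shows where F-actin lies. It labels some filament populations poorly, and free probe contributes diffuse fluorescence. To overturn the reading, though, unfused granules would have to acquire a substantial coat that Lifeact cannot see, while their neighbours a micron or so away acquire one it sees well. That seems unlikely. Nor do I see why free probe would concentrate twofold around a granule just after fusion without new filaments to bind. I would allow for a thin, pre-existing or undetectable layer on unfused granules, but that only limits the sensitivity of the claim.

I also wonder about the bright apical actin web, since fused granules necessarily lie near the lumen or another fused granule. Movement of that web into a measurement region could raise the signal. But it would have to do so repeatedly at fused granules while sparing adjacent ones, and a 1 µm slice is about one granule thick, which limits contamination from above and below. Seeing green extend around the granule's cytoplasmic face in the same images would settle this. Red light leaking into the green channel is already covered by your controls.

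So I'd say that, under acetylcholine stimulation, detectable F-actin accumulates selectively around granules that have fused, while neighbouring unfused granules show no detectable gain. That supports a local trigger associated with fusion. I'd report the doubling as Lifeact fluorescence, since it need not mean exactly twice the actin, and leave open whether the filaments polymerise there or are recruited.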